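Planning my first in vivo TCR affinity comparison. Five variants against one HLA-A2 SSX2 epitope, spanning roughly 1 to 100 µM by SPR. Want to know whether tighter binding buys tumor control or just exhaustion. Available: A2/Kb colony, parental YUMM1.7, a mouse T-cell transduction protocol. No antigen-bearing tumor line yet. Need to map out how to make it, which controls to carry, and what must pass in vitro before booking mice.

I'd build YUMM1.7 with ordinary A2/Kb plus full-length SSX2, and make a single-chain trimer in parallel as backup. The trimer bypasses processing, but its high epitope density can flatten affinity differences, and its linker may reorder your variants.

1. Make the parent line. Transduce with A2/Kb, whose mouse α3 domain engages mouse CD8, then sort and bank it as your antigen-negative control. Add SSX2 with a linked marker, sort low and high pools, and freeze early. Avoid GFP and luciferase if possible, since they can provoke rejection.

2. Check presentation. Test recognition with and without IFN-γ pretreatment, using peptide-pulsed parent as the positive control. If only pulsed cells work, mouse cells may not process or load the epitope. A ubiquitin-fused minimal epitope may help, but can fail too, so have the trimer ready. Build it as leader, epitope, (G4S)3, human β2m, (G4S)4, then A2/Kb with native Y84 and H74L. A2/Kb trimers combining mouse β2m with Y84A or a disulfide trap can fail to stimulate at all. It's unclear which difference matters, so validate yours with SSX2 T cells against a matched irrelevant-epitope trimer.

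3. Match the T cells. Use one vector with mouse constant regions, A2/Kb donor CD8 cells, and a congenic or surface marker for tracking. Include an irrelevant TCR. Compare surface expression by Vβ or tag staining, since tetramer staining depends on affinity.

4. Set the in vitro gates. Require comparable TCR expression and expansion, peptide titrations from 1 pM to 10 µM, and killing of unpulsed SSX2 tumor by at least your reference TCR. None should respond to the antigen-negative line or A2/Kb splenocytes, which matters most for the tightest binders. Weak activity at 100 µM is a result, so keep that variant. Tumor expression should hold for three to four weeks without selection.

5. Pilot engraftment. Give about five mice per line 100,000 to 500,000 cells subcutaneously, using males because YUMM1.7 is male-derived. Human SSX2 is foreign, so confirm growth and antigen retention. If tumors are rejected, try the minigene or trimer.

For the main study, start with one antigen level and eight to ten mice per group, refined by the pilot's variance. Randomize at 50 to 100 mm³, give 5 Gy, and transfer a subcurative dose, piloted around 1 to 5 million TCR-positive cells. Take separate cohorts at about days 7 and 21 for cell counts, PD-1, TIM-3, TOX, TCF1 and cytokines on restimulation. Check escaping tumors for A2 and SSX2, since antigen loss can masquerade as exhaustion.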